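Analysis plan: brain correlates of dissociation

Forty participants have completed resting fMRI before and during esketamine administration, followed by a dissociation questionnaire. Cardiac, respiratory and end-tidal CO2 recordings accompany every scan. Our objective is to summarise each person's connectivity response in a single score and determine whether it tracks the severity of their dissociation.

The score's sign may depend on denoising. With ketamine, structured artefacts can outlast physiological or tissue regression, giving predominantly increases where independent component analysis (ICA) denoising gives predominantly decreases. Evidence is limited, so we will check this for esketamine before scoring.

Each run will undergo spatial ICA, with noise labels reviewed in both states. The primary model will simultaneously remove noise components, 24 motion terms, cardiorespiratory phase terms, heart rate, respiratory volume and CO2. Data and regressors will share a 0.01 Hz high-pass filter. Sensitivity models will pair motion with physiology, tissue signals or ICA separately.

A control will extend the tissue model with phase-randomised ICA and physiological regressors, each correlating below 0.1 in magnitude with its original. Reproduction of the ICA result will suggest nonspecific loss from added regressors.

We will test atanh(r_drug) − atanh(r_baseline) per connection with false discovery rate correction, compare directions across models, and cross-check with dual regression. Each participant's mean change will then be correlated with dissociation under every model. Because ICA may remove neural signal, only associations consistent across pipelines will be called robust.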